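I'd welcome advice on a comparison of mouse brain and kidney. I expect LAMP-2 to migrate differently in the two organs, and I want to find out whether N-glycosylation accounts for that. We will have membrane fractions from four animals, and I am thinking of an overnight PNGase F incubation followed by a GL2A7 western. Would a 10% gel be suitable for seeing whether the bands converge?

That gel is fine. The larger question is whether you will have bands to compare. With mouse fibroblast lysates, the GL2A7 signal disappears upon PNGase F treatment instead of moving to 40-50 kDa. Reports from different labs disagree, so take this as a reason to test each organ. Two empty lanes would be no evidence of convergence.

Begin with one animal. Divide each fraction between an enzyme tube and a buffer-only tube, giving both the same denaturation and overnight incubation. Prepare two membranes, one for GL2A7 and one for a LAMP-1 antibody such as C54H11.

Make sure the buffer-only samples retain LAMP-2 and that the enzyme lowers LAMP-1, and troubleshoot any failure there. Then see whether GL2A7 finds a core in both organs. If it does, keep it. Where it doesn't, an antibody validated on deglycosylated mouse LAMP-2 is worth trying, beginning with one against the cytoplasmic tail. Tails differ among isoforms, so match it to the one you mean to compare.

Process the remaining animals once a single antibody reveals the core in both tissues.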